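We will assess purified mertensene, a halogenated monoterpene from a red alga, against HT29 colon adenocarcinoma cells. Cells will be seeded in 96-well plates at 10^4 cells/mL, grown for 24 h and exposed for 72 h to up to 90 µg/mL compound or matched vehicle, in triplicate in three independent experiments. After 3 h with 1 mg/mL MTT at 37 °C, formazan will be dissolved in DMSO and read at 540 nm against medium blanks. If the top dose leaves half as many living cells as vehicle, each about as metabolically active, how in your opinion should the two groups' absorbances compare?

The MTT signal comes from reduction of the tetrazolium salt by living cells, so the blank-corrected absorbance is roughly the number of cells multiplied by the reducing activity of each. Since activity per cell is taken to be unchanged, the signal should follow cell number unless something else makes colour or the response ceases to be linear.

One possibility is that mertensene reduces MTT directly, adding formazan that medium blanks would not remove. Thiols, ascorbate and many polyphenols can do this, but they are good electron donors. Mertensene is a small hydrocarbon skeleton carrying chlorine and bromine, with no comparable reducing group, and it has no chromophore that absorbs at 540 nm. To shift the result from 50% to even 60%, it would have to generate a tenth as much formazan as the whole vehicle culture, which is implausible for this structure. A cell-free well containing the top dose would confirm this cheaply, but the prediction does not depend on it.

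A second possibility is that the vehicle wells become so crowded that their signal levels off, making the treated wells look relatively healthier. Assuming 100 to 200 µL per well, seeding supplies only 1,000 to 2,000 cells. With a doubling time of roughly a day, four days of growth would give roughly 15,000 to 30,000 cells, or fewer after an initial lag. That is ordinarily below confluence for HT29 and within the useful range of the assay, so any compression should be small.

The top-dose wells should therefore give about half the blank-corrected absorbance of the vehicle wells, corresponding to about 50% relative viability. For illustration, a corrected vehicle reading of 0.8 would be matched by a treated reading near 0.4. The raw ratio will be slightly above one half because both readings include the same background.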